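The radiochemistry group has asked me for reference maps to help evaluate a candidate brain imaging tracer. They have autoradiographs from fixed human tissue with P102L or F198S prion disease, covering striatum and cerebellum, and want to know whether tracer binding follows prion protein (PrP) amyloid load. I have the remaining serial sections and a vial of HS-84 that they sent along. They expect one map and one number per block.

Above all, I must locate the PrP cores independently of HS-84. In F198S cerebellum it can leave them unlit and stain a collar around them, probably amyloid-β (Aβ). If my reference map really shows Aβ, I could make a tracer that binds the wrong protein look successful. Finding no tau or freestanding Aβ plaques would not protect me.

For each mutation in each region, I will allocate neighbouring sections to thioflavin S, HS-84, a mid-region PrP antibody and an Aβ antibody. Antibodies against the ends of PrP can miss the cores. The two dye sections get no formic acid retrieval, and a known HS-84-positive specimen goes through with them so that I can interpret darkness.

Once I have marked the cores that are positive for both thioflavin S and PrP, I will open the HS-84 images and grade core and collar separately. Each donor needs an Aβ check that extends beyond the plaque centre, because a negative core can have a positive collar. Where I see fluorescent rings, I will double label for Aβ.

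HS-84 qualifies only where it recovers my marked cores. For F198S I will plan on thioflavin S from the outset. I cannot predict P102L or striatum, since the evidence is qualitative and narrow, and the idea that filament fold explains it is unproven. My pilot will have to decide those. A confirmed core that HS-84 misses stays on the map as amyloid.

Thioflavin S needs some care too, because it binds Aβ and can fuse collar and core into one object. I will edit its masks against both immunostains and cut out the collars. The number for each block will be 100 × confirmed core area / sampled tissue area. I will send total PrP-immunopositive area as a separate measurement, explaining that it includes diffuse material that is not amyloid.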